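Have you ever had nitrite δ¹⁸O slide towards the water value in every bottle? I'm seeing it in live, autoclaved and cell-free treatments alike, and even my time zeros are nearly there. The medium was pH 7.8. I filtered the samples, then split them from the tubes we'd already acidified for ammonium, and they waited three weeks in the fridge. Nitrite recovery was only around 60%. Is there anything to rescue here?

The acidification is almost certainly responsible, and the original nitrite δ¹⁸O can't be recovered from those tubes. Acid converts nitrite to nitrous acid (pKa about 3.3), which exchanges oxygen with water rapidly and decomposes to NO, NO₂ and nitrate. That explains both the low recovery and the shifted time zeros. Exchange at pH 7.8 is much too slow to do this at time zero, and with equilibration nearly complete, back-correction would mostly amplify noise.

Here is what I'd salvage:

1. Look for unacidified filtrate, ideally frozen. It may be usable, though it needs a storage check against a standard.
2. Keep the ammonium results and any nitrite concentrations measured before acidification, which still give you rates.
3. Set aside nitrite δ¹⁵N from these tubes, because a 40% loss probably fractionated it. Nitrate concentrations and isotopes are also suspect, since decomposing nitrite makes nitrate.

To confirm the cause, spike sterile medium with nitrite of known composition, preferably in ¹⁸O-enriched water. Analyse one portion immediately, and hold acidified, untreated and alkaline portions for a few days. Only the acidified one should move far. If the fresh portion is also near the water value, check for an acidic or old nitrite stock and for exchange during the azide reaction, if you use it.

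For the repeat, filter and split before adding any preservative:

1. For nitrite isotopes, convert the same day, or bring to about pH 12 with NaOH and freeze. Tell the analyst, since the azide reagent may need extra acetic acid.
2. For nitrate isotopes, remove nitrite straight away with sulfamic acid, then neutralise and freeze.
3. Acidify only the ammonium portion, and measure nitrite concentration on fresh filtrate.
4. Seal an untreated portion without headspace for water δ¹⁸O.

Store two isotopically distinct nitrite standards in your medium alongside each batch, so that any storage drift can be measured and, if small, corrected.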